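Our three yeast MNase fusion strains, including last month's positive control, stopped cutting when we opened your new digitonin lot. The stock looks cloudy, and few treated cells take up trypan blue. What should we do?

The new digitonin is almost certainly failing to permeabilize the cells, so calcium never reaches the MNase. Poor trypan blue uptake and the loss of your positive control both point there. The cloudiness suggests that much of it is out of solution, although lots also differ in purity and potency.

First, heat an aqueous stock to about 95 °C for five minutes, mix, and see whether it stays clear on cooling. Better still, make a fresh 2% stock in dry DMSO, warming gently if needed. Dilute it into buffer just before use, normally to 0.1%. Take care with the powder, which is toxic, and with the DMSO solution, which can carry it through skin.

Then split one log-phase culture of your positive control and try 0, 0.05, 0.1 and 0.2% digitonin for five minutes at 30 °C, keeping cell number and solvent concentration constant. Include the old lot if any remains. Score trypan blue uptake and choose the lowest concentration that stains roughly 90% of cells or more. If your usual dose works, the problem was solubility. If you need more, this lot is weaker, and you can use it at the higher dose.

Before committing real samples, add calcium to about 2 mM and run DNA from zero, one, five and fifteen minutes on a gel. You want intact DNA at zero, followed by last month's smear. If the cells stain well but still don't cut, remake the calcium and digestion buffer, checking the EGTA concentration.

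If the stock won't clear or staining stays poor at 0.2%, stop using that lot and request a replacement, quoting the lot number and your staining counts. Borrowing some working high-purity digitonin is the fastest way to keep going meanwhile. Once you have a good stock, freeze single-use aliquots at −20 °C, and save a few for testing the next lot.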